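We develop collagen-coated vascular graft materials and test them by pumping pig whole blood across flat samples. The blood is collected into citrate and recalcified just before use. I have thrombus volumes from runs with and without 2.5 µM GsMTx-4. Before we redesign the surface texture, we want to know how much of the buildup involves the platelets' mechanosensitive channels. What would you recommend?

Most people would start by taking the percentage drop from vehicle to GsMTx-4. That can exaggerate the role of mechanosensing, because the peptide also inhibits P2X1, an ATP receptor that helps thrombi grow. In human platelets, expect your dose to remove about 40% of the P2X1 calcium response.

Instead, measure what the peptide does once P2X1 is fully blocked. From each pig, run solvent-matched aliquots with vehicle (C), 2.5 µM GsMTx-4, 1 µM NF449 (N), and both inhibitors (NG). Use 100 × (1 − NG/N) for the GsMTx-4-sensitive percentage under P2X1 blockade, and 100 × (N − NG)/C for that loss relative to untreated buildup. State which denominator each figure uses.

The human doses may not transfer, so test both drugs on Fura-2-loaded washed pig platelets with external calcium and 0.32 U/mL apyrase. NF449 must eliminate the response to 10 µM α,β-methylene ATP.

This approach rests on PPACK-anticoagulated blood, and yours is citrated. If NF449 alone leaves buildup unchanged, investigate receptor desensitisation or inactive antagonist before making any design decision.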